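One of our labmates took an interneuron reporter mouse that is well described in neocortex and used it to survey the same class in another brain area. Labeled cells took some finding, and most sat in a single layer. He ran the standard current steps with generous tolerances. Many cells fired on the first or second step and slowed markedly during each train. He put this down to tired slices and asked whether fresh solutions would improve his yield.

He should establish what these cells are before discarding them. A transgene can label different subsets in different areas, and scarce, oddly placed cells are a reason to suspect that it has. Generous tolerances cannot correct for a change of cell type. G42, for instance, is a fast-spiking line in neocortex, yet its healthy piriform cells adapt, with resistance near 450 MΩ, spikes near 1 ms and top rates near 70 Hz.

His quickest check is to patch labeled neocortical neurons in the same slices. Normal firing there argues against tissue damage. He should also rescale his steps, dividing the voltage change he wants by the measured resistance, which means 5–10 pA for cells of several hundred megohms.

Next he needs a broad Cre reporter for the class in his area. He should compare density and position, record its cells, and run Ward's clustering on z-scored properties from both lines, with marker staining as confirmation. Separate clusters would disqualify his line as a representative of the class. Scarcity alone would not, since some sparse lines keep their usual physiology.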